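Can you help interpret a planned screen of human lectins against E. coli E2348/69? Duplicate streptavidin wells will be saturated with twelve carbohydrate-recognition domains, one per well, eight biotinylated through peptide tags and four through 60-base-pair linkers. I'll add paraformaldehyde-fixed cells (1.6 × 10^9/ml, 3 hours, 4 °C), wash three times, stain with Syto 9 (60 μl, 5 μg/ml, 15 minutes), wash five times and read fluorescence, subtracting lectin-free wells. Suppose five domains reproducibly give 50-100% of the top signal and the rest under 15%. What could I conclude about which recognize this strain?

Let's follow a bacterium first. It arrives fixed, with its surface sugars largely intact, sits in the cold for three hours, and stays if enough lectins hold it. Eight washes may remove weakly held cells, but with calcium in the buffers, strong multivalent attachment should survive.

Now we follow a Syto 9 molecule. It has fifteen minutes to find nucleic acid, and it lights up whether or not that is inside a cell. For four domains, it meets a lawn of 60-base-pair DNA linkers. Those are anchored through biotin, so they stay through the washes, and lectin-free wells lack them, so subtraction won't remove their signal.

Is there enough to matter? Each linker is about 40 kDa, so a rough coating of 5 to 10 pmol gives us 200 to 400 ng of DNA. One to ten million captured bacteria contain roughly 5 to 100 ng of DNA, plus some stainable RNA. We add 300 ng of dye, enough to stain either substantially. Washing may strip dye faster from exposed linkers than from cells, but we can't rely on that to erase a signal that could begin as large as the bacterial one. It would also be perfectly reproducible.

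So we can't conclude that five domains recognize the strain. If the five include all four linker-bearing domains, the likeliest reading is four signals dominated or confounded by linker staining and one real binder. At least one positive must be peptide-tagged, and any such positive is credible. If some linker-bearing domains read under 15% at similar loading, that would instead suggest the background is small. The low peptide-tagged signals aren't firm negatives either, because the top signal may be inflated.

We should run every coated domain through staining without bacteria, alongside linker-only wells. Better still, we can label the bacteria covalently with a fluorophore, wash them before adding them, and then rank all twelve again.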